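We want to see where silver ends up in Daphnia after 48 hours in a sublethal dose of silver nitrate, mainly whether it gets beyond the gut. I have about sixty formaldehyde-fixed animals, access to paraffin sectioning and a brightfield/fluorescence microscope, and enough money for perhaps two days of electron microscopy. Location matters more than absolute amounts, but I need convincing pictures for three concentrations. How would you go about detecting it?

I would use autometallography (silver enhancement) on paraffin sections. Tiny silver sulphide or selenide deposits catalyse the growth of black grains visible in brightfield, so you can survey whole animals cheaply and save electron microscopy for confirmation.

- Embed about ten animals per concentration, plus unexposed controls, and keep the rest in reserve. Orienting them in agarose first makes them much easier to handle.
- Cut serial 5 µm sections onto charged slides, mostly sagittal, with some transverse to show the gut wall clearly.
- Dewax, rinse thoroughly in deionised water and apply a commercial light microscopy silver enhancement kit. Avoid PBS and metal forceps, which cause background.
- Try 10, 20 and 30 minutes on top-dose and control sections, and choose the longest time that leaves controls clean. Then develop all groups together, stop with 5% sodium thiosulphate and counterstain lightly with nuclear fast red.
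- Photograph at fixed settings and score coded slides for gut lumen, gut epithelium, fat cells, ovaries and epipodites.

Convincing evidence would be grains inside tissues beyond the gut, recurring in adjacent sections and several animals, and ideally increasing with dose. Sectioning can drag gut contents across the tissue, and silver on the carapace or epipodites may have come directly from the water. Include an undeveloped section to identify natural pigment.

Enhancement is not wholly specific and adds silver itself, so use your EM days for EDX on unenhanced material. Book STEM-EDX on resin sections from two or three top-dose animals and a control, targeting the tissues that stained. Omit osmium, uranium and lead to keep deposits and spectra easy to interpret.

If even the gut is blank, check the developer on a known positive, then try sodium sulphide pretreatment, bearing in mind that it also reveals zinc and copper. The best fallback is outsourced laser ablation ICP-MS, which maps silver specifically at coarser resolution. Soluble silver can wash out during processing, so describe your results as retained silver.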